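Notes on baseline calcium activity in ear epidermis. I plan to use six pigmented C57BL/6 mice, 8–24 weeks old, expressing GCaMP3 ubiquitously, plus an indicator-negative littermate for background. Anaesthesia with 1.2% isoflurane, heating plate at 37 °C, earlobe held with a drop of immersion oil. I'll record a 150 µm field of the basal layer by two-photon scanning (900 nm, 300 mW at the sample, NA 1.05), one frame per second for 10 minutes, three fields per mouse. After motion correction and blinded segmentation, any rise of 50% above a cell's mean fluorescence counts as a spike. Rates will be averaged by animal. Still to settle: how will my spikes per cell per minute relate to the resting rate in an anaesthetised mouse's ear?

I picture a basal keratinocyte lying only about 10–20 µm below the ear's surface, with very little tissue above it to attenuate the beam. A few tens of milliwatts would usually be enough to image it. Here it receives 300 mW through a high-aperture objective, revisited every second for 600 frames. Compared with 30 mW, that is ten times the linear absorption and about a hundred times the two-photon excitation.

Would that disturb it? Heating of water alone might amount to only a few degrees. But the ear of a pigmented C57BL/6 mouse contains melanin, in the epidermis as well as the dermis, and melanin absorbs at 900 nm. Assuming a typical 80 MHz laser, each pulse carries nearly 4 nJ, ample to turn melanosomes into damaging hot spots. Within seconds to minutes, I expect the cell to experience heat, reactive oxygen species and membrane leaks, all of which raise calcium. Injured cells also release ATP, prompting their neighbours to release stored calcium, so even unpigmented cells would join in. Resting transients should be sparse enough for these provoked events to dominate.

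The indicator-negative littermate would reveal autofluorescence and melanin flashes, but it cannot reveal real calcium responses caused by the laser. All six mice could agree closely because all received the same stimulus.

I therefore expect your spikes per cell per minute to overestimate the anaesthetised resting rate, probably substantially, by a factor that can't be calculated in advance. Badly injured cells may eventually stay bright or bleach and stop scoring, so a late decline would not indicate rest. I would start around 10–20 mW, use the lowest workable power, and compare fresh fields across powers and between early and late frames. Albino C57BL/6 mice would also help. I would call the rate a baseline only where it no longer depends on power or accumulated exposure.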